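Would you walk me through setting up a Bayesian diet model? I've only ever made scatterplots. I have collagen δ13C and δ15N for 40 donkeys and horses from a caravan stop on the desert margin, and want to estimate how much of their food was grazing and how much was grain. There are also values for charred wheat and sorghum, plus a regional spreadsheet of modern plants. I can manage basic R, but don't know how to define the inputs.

I'd use the R package simmr, following its introductory vignette. It needs three inputs.

The consumers are a two-column matrix of δ13C and δ15N, one row per animal. Group horses and donkeys separately, and omit nursing-age foals.

The sources are means and standard deviations for wheat, sorghum, C3 grazing and, if locally present, C4 grazing. Select plausible forage from similarly dry sites in your spreadsheet. Give C4 grazing its own δ15N, because wild C4 herbs can sit above neighbouring C3 herbs and be mistaken for manured sorghum. This doesn't hold everywhere, so compare the two within unmanured sites. If you can't, try C4 grazing at 2‰ above C3, then test from slightly below to 5‰ above.

Add about 2‰ to recent plants' δ13C for fossil fuel emissions, depending on collection year. Charring corrections are small, roughly 0.1‰ off δ13C and 0.3‰ off δ15N.

The corrections are diet-to-collagen offsets. Start with 5‰ for carbon and 4‰ for nitrogen, each with a standard deviation of 1‰.

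Pass these to simmr_load and plot the result. Your animals should fall within the area enclosed by the corrected sources. If not, suspect a missing food or wrong offset. Then run simmr_mcmc, check that the convergence diagnostics are close to 1, and use combine_sources to total grain and grazing. Report medians and 95% credible intervals, and repeat with offsets shifted by 1‰.

The catch is that wheat resembles C3 forage and sorghum resembles C4 grass, so separating grain from grazing rests largely on δ15N. If those values overlap too, report C3 versus C4 intake instead. Caravan animals may also have fed far from your plant baseline.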